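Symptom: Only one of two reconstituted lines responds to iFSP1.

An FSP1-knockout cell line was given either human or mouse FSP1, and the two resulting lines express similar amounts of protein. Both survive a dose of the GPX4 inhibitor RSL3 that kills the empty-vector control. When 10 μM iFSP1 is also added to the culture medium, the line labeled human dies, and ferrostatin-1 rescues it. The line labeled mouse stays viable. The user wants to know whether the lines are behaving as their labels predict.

They are, and the usual interpretation applies. Human FSP1 is blocked by iFSP1, which removes the cells' protection against ferroptosis, while mouse FSP1 goes on protecting its cells.

The human-specific label becomes misleading when it is carried over to purified protein. In an NADH/resazurin reaction, iFSP1 can inhibit mouse FSP1 with an IC50 of around 13 μM, compared with about 0.33 μM for human. A high dose then suppresses both, and telling them apart calls for dose-response curves and a test concentration near 2 μM.

Here the compound was added to living cultures and the readout was survival. That is the setting in which the species specificity holds, and mouse FSP1 is expected to remain protective at 10 μM. There is no reason to lower the dose or to predict partial killing from the enzyme IC50.

Normalize viability to the solvent wells, record the ferrostatin-1 rescue as evidence that the death was ferroptotic, and report both lines as consistent with their labels. Continue the planned experiments with the same controls.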